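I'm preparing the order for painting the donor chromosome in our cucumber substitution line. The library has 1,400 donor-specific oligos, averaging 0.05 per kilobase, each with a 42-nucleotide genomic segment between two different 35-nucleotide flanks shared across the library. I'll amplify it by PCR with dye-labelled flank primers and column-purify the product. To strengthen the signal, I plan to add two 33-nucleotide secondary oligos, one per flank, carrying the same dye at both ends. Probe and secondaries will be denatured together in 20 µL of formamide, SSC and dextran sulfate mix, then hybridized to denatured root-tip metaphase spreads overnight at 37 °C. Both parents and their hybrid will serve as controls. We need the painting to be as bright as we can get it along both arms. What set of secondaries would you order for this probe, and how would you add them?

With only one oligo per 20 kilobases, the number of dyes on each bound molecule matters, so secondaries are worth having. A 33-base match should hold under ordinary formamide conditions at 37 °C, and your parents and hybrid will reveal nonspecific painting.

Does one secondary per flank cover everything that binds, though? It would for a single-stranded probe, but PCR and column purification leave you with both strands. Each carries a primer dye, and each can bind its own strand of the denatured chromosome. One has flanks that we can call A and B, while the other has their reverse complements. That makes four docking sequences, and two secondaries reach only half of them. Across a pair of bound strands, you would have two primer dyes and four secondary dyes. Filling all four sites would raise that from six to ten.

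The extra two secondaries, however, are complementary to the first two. Some will presumably anneal to each other as the mix cools, and I cannot calculate how much signal that costs. It has been found experimentally in sparse cucumber painting that the loss is tolerable. Four secondaries in one mix still paint more brightly than two, without separate incubations or single-stranded probe. The evidence is not extensive, and you should not count on the full rise from six dyes to ten.

Order A, B and their two reverse complements as 33-mers, trimming the two nucleotides nearest the genomic segment to leave room for the dye. Have each labelled at both ends with the same fluorophore as the primers, and combine all four in a 10 µM premix. Use about 1 µL of premix and 1 µL of column-purified PCR product in the 20 µL mix. Denature them together, apply them to the denatured spreads, leave overnight at 37 °C and wash normally. To verify the benefit in your material, photograph spreads given zero, two and four secondaries with identical settings. Brightness should rise in that order.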